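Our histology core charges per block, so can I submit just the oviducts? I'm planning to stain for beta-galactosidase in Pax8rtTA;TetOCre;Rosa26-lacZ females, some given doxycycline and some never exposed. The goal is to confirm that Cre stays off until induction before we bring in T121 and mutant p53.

Pay for thymus blocks too, from exposed and unexposed mice. An oviduct can look perfectly tight while this driver recombines thymic epithelium without doxycycline. Add T121 and nearly all the mice die of thymic overgrowth in around two months, likely because of that leak. Spend your blocks where the mutation could do damage, as well as where Pax8 is active.

Include an epithelial co-stain and Cre-negative lacZ littermates. If thymic epithelium stains, run induced and uninduced mutants as a pilot first, checking breathing and thymus weight against Cre-negative siblings.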